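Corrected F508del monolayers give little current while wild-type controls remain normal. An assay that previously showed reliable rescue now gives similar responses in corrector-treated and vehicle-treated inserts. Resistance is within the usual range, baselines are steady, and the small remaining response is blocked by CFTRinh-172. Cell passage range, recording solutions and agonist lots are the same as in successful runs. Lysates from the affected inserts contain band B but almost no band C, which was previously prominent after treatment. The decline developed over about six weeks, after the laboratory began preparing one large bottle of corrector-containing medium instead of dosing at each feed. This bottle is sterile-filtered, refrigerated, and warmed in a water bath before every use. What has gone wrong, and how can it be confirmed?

Most likely the cells are no longer getting enough active corrector. Band B without band C shows that F508del is being made but not rescued, and the timing points to the bulk bottle. Hydrophobic correctors can adsorb to the filter and plastic, precipitate in the cold, or degrade with repeated warming. Filter loss would affect a bottle from day one, so a gradual decline favors storage and warming. A deteriorated DMSO stock is the other possibility.

To confirm it, treat matched inserts for 24 to 48 hours with vehicle, the stored medium, medium freshly dosed from the current stock, and medium dosed from a new stock. Include freshly dosed, filtered medium too, and match DMSO throughout. Measure CFTRinh-172-sensitive current, then blot the same inserts.

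If fresh dosing restores current and band C while stored medium fails, the bottle is responsible. Poor rescue after filtering alone implicates the filter, and rescue only with new stock implicates the old stock. HPLC or LC-MS of medium before filtration, after filtration and after storage would measure the loss directly. If even new stock fails, thaw fresh cells and check for a changed serum lot.

Meanwhile, return to dosing at each feed. Keep single-use DMSO aliquots at −80°C, mix into warm medium just before use, and do not filter afterward. Repeat any compound comparisons from those six weeks.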